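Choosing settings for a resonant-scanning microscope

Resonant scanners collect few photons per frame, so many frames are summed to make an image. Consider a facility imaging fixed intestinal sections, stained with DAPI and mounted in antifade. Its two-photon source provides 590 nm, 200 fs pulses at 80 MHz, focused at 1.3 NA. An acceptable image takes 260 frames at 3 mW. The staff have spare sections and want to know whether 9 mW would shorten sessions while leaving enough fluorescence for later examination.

The decision depends on the bleaching incurred per detected photon. Let signal scale as power to the exponent s, and bleaching rate as power to the exponent b. Multiplying power by r changes the required frame number by r^(−s) and the bleaching dose per finished image by r^(b−s).

Taking b = 3 and s = 2 predicts 27 times faster fading and triple the dose. However, bleaching exponents differ between dyes, and the cubic value is unsafe for DNA stains. For mounted DAPI near 590 nm, start with b above 1 but no higher than 2, and s near 1.7. Tripling power then gives 3–9 times faster fading, as few as 40 frames, and about 0.5–1.4 times the dose. Plan on the upper end. Saturation may appear above roughly 7 mW, and if signal rises only fivefold, the dose could reach 1.8 times.

These figures have a narrow experimental basis, and the doses are calculated, so establish local values.

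1. Use stained sections in the working mountant, since DNA binding and antifade agents alter dye behaviour.
2. Measure signal per frame, S, against power at the specimen. Fit s on logarithmic axes below any flattening. Return to low power, where recovery indicates saturation and lasting loss indicates bleaching.
3. Record decays on fresh fields at 3, 6 and 9 mW, correcting for laser drift. Fit the rate per frame, k, using initial slopes if decays are nonexponential. The slope of log k against log power is b.
4. Compare k/S and select the fastest acceptable setting. With exponential decay, N frames lose a fraction 1 − exp(−kN).
5. Inspect images at matched counts for signal loss, structural damage and changes in the intended measurement.

Repeat the procedure at each wavelength, comparing unnormalised decays, because a faster-fading setting can remain brighter for many frames. Live cells, other dyes, other mountants and different pulse regimes need their own measurements.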